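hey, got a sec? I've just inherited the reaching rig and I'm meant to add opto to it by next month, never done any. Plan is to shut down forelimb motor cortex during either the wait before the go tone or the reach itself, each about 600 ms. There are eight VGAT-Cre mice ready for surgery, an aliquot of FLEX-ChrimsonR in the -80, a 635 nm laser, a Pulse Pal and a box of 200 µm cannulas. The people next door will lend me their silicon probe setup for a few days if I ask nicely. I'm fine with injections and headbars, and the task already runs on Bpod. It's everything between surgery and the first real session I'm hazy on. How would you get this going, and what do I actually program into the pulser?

Inject this week, since expression takes three to four weeks, and book the probe for then. You need to know how fast cortex recovers, or silencing during the wait could spill into the reach.

1. Inject contralateral to the reaching paw, about 0.5 mm anterior and 1.5 mm lateral to bregma, with 150 nL at both 0.4 and 0.8 mm deep. Aim for about 2 × 10^12 vg/mL, since overexpression can prolong suppression. Set the cannula on the dura, and leave probe access in two mice.
2. Trigger Pulse Pal from Bpod, with its output going to the laser's modulation input. Start with monophasic 5 V pulses, 2 ms duration, 98 ms interpulse interval (10 Hz) and a 0.5 s train. The 40 Hz common in ChR2 protocols can leave inhibition lingering with ChrimsonR. Use separate Bpod states for wait onset and the go tone.
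3. Record awake at 5, 10, 20 and 40 Hz with 2 mW, measured at the patch cable tip with steady light. Keep the lowest rate giving nearly complete suppression, including between pulses. Your expression will be young, so you may need more than 10 Hz, and should recheck as it builds. If no rate works, try 0.5, 1 and 4 mW or 5 ms pulses.
4. Shorten the wait train by the measured recovery time, and match the reach train to it. If recovery takes hundreds of milliseconds, lower the rate, then the power, or lengthen the wait. For rebound, add a 100 ms analog ramp.
5. Run light on a random 25% of trials, with a covered ferrule and a red masking light throughout.

Reserve two mice for fluorophore-only controls, and check that the laser is truly dark at 0 V.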